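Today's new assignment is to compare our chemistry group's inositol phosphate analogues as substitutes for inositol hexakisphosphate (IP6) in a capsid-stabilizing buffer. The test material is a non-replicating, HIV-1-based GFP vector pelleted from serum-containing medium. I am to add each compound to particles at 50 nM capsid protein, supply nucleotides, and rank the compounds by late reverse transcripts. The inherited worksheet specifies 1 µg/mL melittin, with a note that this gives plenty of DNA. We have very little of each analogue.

Before I spend any compound, I need a reaction that does poorly when no stabilizer is added. Otherwise an inactive analogue could look nearly as good as IP6.

The worksheet only tells me that synthesis works. At this particle concentration, late DNA can form without added IP6 when melittin is under roughly 2.5 µg/mL. The suggested reason is that partly stripped membrane holds the core together. That mechanism has not been shown directly, and I have no dependable figure for the size of the effect. My pellet probably also contains serum lipid, which could shift the dose I need.

So the first run will use only IP6 and vehicle.

1. I will keep one vector stock at 50 nM capsid protein in one buffer.
2. I will try 1, 2.5, 5, 10 and 20 µg/mL melittin, pairing vehicle with 40 µM IP6 at each level. Separate controls will omit melittin or dNTPs.
3. After 16 hours at 37°C, I will quantify early and late DNA.
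4. My assay window will be late copies with IP6 divided by late copies with vehicle. Where vehicle is indistinguishable from the no-dNTP control, I will record the window as "at least" that value.
5. I will adopt a dose where the window is wide and has stopped growing, provided the IP6 tubes still make ample DNA. My starting guess is 10 µg/mL.

Should the vehicle signal stay high, I will check that it disappears without dNTPs to exclude leftover transfection plasmid, then increase melittin. A drop confined to vehicle would implicate incomplete membrane disruption.

Then I can compare the analogues at matched concentrations, with vehicle and IP6 on every plate. I should reserve enough of this vector stock and melittin lot to finish, since changing either means checking the dose again.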